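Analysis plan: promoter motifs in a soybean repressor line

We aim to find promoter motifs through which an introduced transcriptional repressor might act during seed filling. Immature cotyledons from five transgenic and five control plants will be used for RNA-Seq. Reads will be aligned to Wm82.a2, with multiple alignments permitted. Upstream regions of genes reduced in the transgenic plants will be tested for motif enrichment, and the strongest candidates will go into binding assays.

The motif input will be screened for ribosomal DNA before any upstream sequence is retrieved. With this tissue and alignment, rDNA segments carrying ordinary gene identifiers clear the standard expression filters and can account for a quarter to a third of the reduced models. Their flanks are not mRNA promoters, and repeated sequence among them could pass for a shared motif.

All differentially expressed models will be searched with BLASTN against nuclear, plastid and mitochondrial rRNA sequences, and marginal alignments will be reviewed by hand. Elevated and reduced totals will be reported with and without the matches. Ribosomal protein genes yield true mRNAs and will be retained as a distinct class.

If there are matches, we will divide each library's rRNA-matching reads by its total reads, counting every read once, and plot the result by genotype and extraction batch. Should the fractions be uneven, our first attempt at correction will be to drop the rDNA models, renormalize and retest.

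Motif discovery will then run with rDNA models excluded from both the target and background sets.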